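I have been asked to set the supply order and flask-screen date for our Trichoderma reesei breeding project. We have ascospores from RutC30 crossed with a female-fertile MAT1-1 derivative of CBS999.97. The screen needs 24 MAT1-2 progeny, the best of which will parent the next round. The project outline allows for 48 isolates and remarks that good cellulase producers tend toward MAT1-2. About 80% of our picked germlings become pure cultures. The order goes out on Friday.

The order and the date both depend on how common MAT1-2 is among survivors. The outline assumes half, but RutC30 is heavily mutagenized and rearranged. Some meiotic products may die, taking linked alleles with them, and picking at random will not bring those back.

Does the remark about good producers help me? It only means that MAT1-2 is commoner among them than among poor producers. It could be a minority in both groups.

For these parents I should expect roughly a quarter overall, so 48 isolates would fill about half the screen. That expectation has limited support, and its cause is unproven. I will therefore type 60 unselected isolates first and take their MAT1-2 fraction as p.

For about 95% assurance, I need the smallest n with np − 1.645√(np(1−p)) ≥ 24 − 0.5. At p = 0.25 that is 126 isolates, or 158 germlings after dividing by 0.8. I will order for that provisionally, freeze spare ascospores, and confirm the screen date after recalculating with the pilot's lower confidence limit.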